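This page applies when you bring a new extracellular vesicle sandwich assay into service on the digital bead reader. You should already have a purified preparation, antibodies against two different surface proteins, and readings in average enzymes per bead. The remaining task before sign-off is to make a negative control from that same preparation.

1. Prepare matched aliquots without detergent. Tween-20 can almost triple the signal, probably by producing more fragments bearing both proteins.
2. Sonicate one for about 20 minutes, since brief treatment may leave the markers together. Cool it to protect the epitopes.
3. Read equal inputs and a blank. The ratio (treated − blank)/(untreated − blank) gives the signal remaining and should approach zero.
4. On first use, try 0, 5, 10, 20 and 30 minutes, because evidence is limited and instruments differ. Adopt the earliest time that plateaus near background.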